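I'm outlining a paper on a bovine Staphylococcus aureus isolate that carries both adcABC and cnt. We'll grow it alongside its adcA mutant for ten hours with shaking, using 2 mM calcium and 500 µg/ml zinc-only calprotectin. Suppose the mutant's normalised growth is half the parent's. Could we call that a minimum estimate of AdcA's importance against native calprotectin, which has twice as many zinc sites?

A lower bound of that kind assumes that two treatments differ only in strength. When the supposedly weaker one also spares things that the stronger one removes, it poses a different problem to the cell, and a particular mutant may find that problem harder.

The site missing from your protein binds manganese and ferrous iron as well as zinc. Without it, those metals remain available, and they probably interfere with zinc capture through Cnt's broad-spectrum metallophore. Your mutant, which relies on that route, would be hit harder than its parent. Indeed, an adcA defect can appear with the zinc-only protein and be undetectable with wild type. I can't say whether your isolate behaves that way, but your proposed minimum could lie well above the true value.

You could conclude only that AdcA supports growth when zinc is withheld and other metals are accessible. For a claim about native calprotectin, measure the defect with wild-type protein, over doses ranging from no effect to strong inhibition of the parent. If supplies permit, also compare the two single-site variants at equal concentration, which matches their nominal zinc capacity. A defect confined to the zinc-only variant would point toward the freed metals. Present each protein as a separate condition, and take the paper's estimate from the wild-type series.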